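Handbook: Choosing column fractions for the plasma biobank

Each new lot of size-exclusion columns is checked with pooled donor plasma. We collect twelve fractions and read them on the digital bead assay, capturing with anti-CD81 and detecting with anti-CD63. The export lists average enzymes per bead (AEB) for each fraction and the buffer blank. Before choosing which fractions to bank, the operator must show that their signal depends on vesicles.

Most people would first add Tween-20 and keep the fractions whose signal disappears. That could reject the best material. At concentrations up to 15%, Tween-20 can double or nearly triple the reading, probably because one vesicle becomes several fragments that each carry both markers. Signal falls only when pieces rarely carry both, so use extended sonication.

1. Split each candidate fraction into matched, detergent-free aliquots, so that treatment is the only difference.
2. On first use of a sonicator, test 0, 5, 10, 20 and 30 minutes. Instruments differ, so adopt the shortest time at which signal levels off near the blank.
3. Sonicate one aliquot per fraction for that time, typically about 20 minutes, keeping it cool to protect the proteins. A brief burst may leave detectable fragments.
4. Assay equal inputs beside a blank. From AEB, calculate (treated − blank)/(untreated − blank), which is the share of signal remaining.
5. If possible, run single-protein CD81 and CD63 assays, because damaged epitopes would also lower the reading. These assays should stay positive after disruption.
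6. Bank fractions with strong untreated signal and little remaining after sonication.

If weak fractions need more sensitivity, Tween-20 can help:

7. Titrate from 0 to 15%, since more may add nothing.
8. Keep the untreated reading below one-fifth of the upper quantification limit. Run treated material at matched input and diluted a further three- to fourfold, so that it stays in range.
9. Include detergent-matched blanks and recombinant protein curves to reveal effects on assay chemistry.
10. Treat vesicle calibrators exactly like samples, or banked concentrations will be inflated.

The evidence is narrow, and fragmentation is inferred. Repeat the time course and titration for other markers, vesicle sources or unpurified plasma. Stronger detergents such as Triton X-100 need their own testing.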